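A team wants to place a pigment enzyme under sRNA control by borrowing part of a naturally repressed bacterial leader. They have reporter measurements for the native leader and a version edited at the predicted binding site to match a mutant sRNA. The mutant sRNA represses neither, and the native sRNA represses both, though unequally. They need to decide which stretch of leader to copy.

The borrowed stretch must include every required contact, so consider how these readings could arise. Suppose one sRNA segment binds two sites, A and B. Each site matches the native sRNA until compensated, and then matches the mutant.

| Sites compensated | Native sRNA matches | Mutant sRNA matches |
|---|---|---|
| Neither | A and B | Neither |
| A | B | A |
| B | A | B |
| Both | Neither | A and B |

If strong repression takes both contacts, editing A cannot restore it, and the native sRNA may retain some effect through B. Thus A can be real despite the team's result. Only the last row transfers both contacts.

The procedure follows from this. Mask A and seek B throughout the leader and early coding region, using the 10–15 sRNA bases around the mutation and admitting weak and wobble matches. Build all four reporters. For each, divide empty-vector activity by activity with each sRNA. If specificity flips only in the last row, copy a stretch spanning both sites and retest it in the new gene. How often targets need both is unknown, so let the panel decide.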